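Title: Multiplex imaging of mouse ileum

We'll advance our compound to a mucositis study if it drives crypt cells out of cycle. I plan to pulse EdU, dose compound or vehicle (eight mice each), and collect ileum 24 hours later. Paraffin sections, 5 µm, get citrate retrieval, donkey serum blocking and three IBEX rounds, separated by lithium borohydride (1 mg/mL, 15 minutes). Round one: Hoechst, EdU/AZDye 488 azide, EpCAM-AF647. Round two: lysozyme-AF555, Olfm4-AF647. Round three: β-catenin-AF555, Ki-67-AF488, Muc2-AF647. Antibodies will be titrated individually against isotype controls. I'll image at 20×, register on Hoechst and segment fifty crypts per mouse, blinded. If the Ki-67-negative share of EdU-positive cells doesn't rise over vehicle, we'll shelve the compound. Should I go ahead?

Suppose we follow a crypt cell that takes up EdU just before dosing. Under vehicle, it divides once or twice in 24 hours, and some daughters move upwards and lose Ki-67 naturally. If the compound lets it finish mitosis and then withdraw, it has roughly fifteen hours to lose Ki-67, which should allow a detectable shift. If it instead stalls in S or G2, it can remain Ki-67-positive despite having stopped. Our readout therefore suits true cycle exit, which is the stated criterion, and vehicle supplies the background rate.

Now follow that nucleus through staining. The click reaction loads its DNA with a dense, covalently attached 488 dye. Borohydride usually inactivates this kind of dye adequately at antibody staining levels, but EdU can be exceptionally bright, and even a small remainder after two treatments could rival a directly conjugated antibody. In round three, we look for Ki-67 in the same nucleus and the same channel.

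A cell that really left the cycle could then appear Ki-67-positive because of its own EdU. Worse, a cell that stopped after one division retains more EdU than one that kept dividing, so the error could be strongest where the compound worked. Individual titrations against isotypes would miss this because they do not reproduce the staining sequence.

The other reused channels worry me less. EpCAM, Olfm4, lysozyme and Muc2 lie outside the nucleus and do not determine the Ki-67 call. Hoechst survives borohydride well enough for registration, and citrate retrieval suits Ki-67.

I would go ahead with one change: stain Ki-67 with an AF555 conjugate in round one, where that channel is free, after completing and washing out the click reaction. We then read both deciding markers in separate channels before any bleaching. I cannot be sure that residual EdU would be large enough to matter, but I am confident it would push us towards shelving an active compound.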